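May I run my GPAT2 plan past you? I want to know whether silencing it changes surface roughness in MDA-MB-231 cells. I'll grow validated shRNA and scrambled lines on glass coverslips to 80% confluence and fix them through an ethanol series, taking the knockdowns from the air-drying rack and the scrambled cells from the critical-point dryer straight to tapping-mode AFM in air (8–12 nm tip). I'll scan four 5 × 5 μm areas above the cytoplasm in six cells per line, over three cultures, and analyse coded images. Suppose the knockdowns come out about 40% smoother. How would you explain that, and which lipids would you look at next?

The glass and tip are common to both lines, so neither should create much difference. Ethanol is also shared, but it does more than dehydrate: it precipitates proteins and extracts much of the membrane lipid. The tip will therefore scan a largely protein residue over the cytoskeleton, which makes roughness a poor guide to lipid composition.

Drying differs between the lines. In the air-dried knockdowns, a receding meniscus pulls microvilli and ruffles onto the cell body and flattens it. Critical-point drying avoids that interface, so the scrambled cells keep much more of their relief. Ethanol's low surface tension lessens the collapse but does not prevent it. These protrusions are roughly a hundred nanometres or more in height and can dominate roughness in a 5 × 5 μm scan, so flattening them could readily produce a 40% reduction. Every knockdown is air-dried and every control is critical-point dried, so additional cultures and coded images would simply reproduce the bias.

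The likeliest explanation for the smoother knockdowns is therefore the drying method, and any GPAT2 contribution cannot be separated from it. No lipids should be chosen on this evidence. Both lines should be processed together, preferably with glutaraldehyde and osmium fixation and the same critical-point run, or scanned in buffer after aldehyde fixation. Splitting scrambled coverslips between the two drying methods would measure the artifact directly. If a difference survives matched preparation, lysophosphatidic acid, phosphatidic acid and the arachidonate content of phospholipids and triacylglycerols would be sensible next targets, alongside cortical actin.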